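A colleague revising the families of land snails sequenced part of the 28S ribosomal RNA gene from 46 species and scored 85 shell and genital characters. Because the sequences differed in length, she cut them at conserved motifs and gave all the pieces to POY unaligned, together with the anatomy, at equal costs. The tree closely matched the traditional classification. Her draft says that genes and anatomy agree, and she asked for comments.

The analysis may have manufactured that agreement. POY chooses alignment and tree together, so nucleotides can slide into positions that suit the anatomy, concealing conflict even at equal costs. She should align the sequences to a secondary-structure template and load the confidently aligned positions, gaps included, as prealigned. Only ambiguous regions should remain unaligned, each in its own fragment, and non-homologous helices must never share one. She should then rerun with and without anatomy. If a strong molecular clade disappears while the implied alignment changes, the claimed agreement is suspect.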